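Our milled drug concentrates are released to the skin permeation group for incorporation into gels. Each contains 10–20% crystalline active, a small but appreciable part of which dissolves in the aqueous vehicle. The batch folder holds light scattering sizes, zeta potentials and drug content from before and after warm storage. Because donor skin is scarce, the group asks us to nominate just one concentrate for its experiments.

Most people would send the finest concentrate with the steadiest size, yet it may already have recrystallised.

1. Examine each by microscopy at 200× and 500× first, because light scattering can overlook sparse needles.
2. Look again after ten days sealed at room temperature and 40 °C, because fine particles feed crystal growth and heat accelerates it.
3. Nominate only a concentrate without needles over 2 µm, since otherwise the permeation results may describe partly coarse drug.
4. Recheck the finished gel, because a pass does not transfer between vehicles.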